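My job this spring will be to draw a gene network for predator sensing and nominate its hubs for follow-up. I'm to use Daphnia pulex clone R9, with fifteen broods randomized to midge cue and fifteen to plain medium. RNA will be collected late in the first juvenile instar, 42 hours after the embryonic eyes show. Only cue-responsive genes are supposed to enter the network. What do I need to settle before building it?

Ordinarily I would test cue against control and correlate the hits, trusting equal ages to make the broods comparable. But at 42 hours R9 broods divide into two expression groups, further apart than cue and control are. An uneven share of treatments between them would fill my list with group genes. Since those genes move together, they would also make convincing hubs.

So I need one library per brood, because pools would conceal the division. I'll plot principal components of the 500 most variable genes and color by treatment, then by chitin synthase 1 (kkv) and neverland1 (nvd1), which both climb before a molt. That plot decides the rest.

- With similar marker levels everywhere, I'll run the normal test. I won't discard broods merely for clustering.
- If the markers follow a split or gradient and the treatments overlap, I'll score each brood on the first principal component of the two markers' variance-stabilized counts. Where groups are distinct, I'll work inside one with replicates of both treatments and accept the lower power. A likelihood-ratio test will compare the count models `~ score + treatment` and `~ score`. Should we add stages, I'll regress the score on stage, keep the residuals and test each stage separately.
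- If the markers sort the treatments perfectly, the counts can't tell changed timing from a direct response. My first move would be to try timing molts in spare broods from both arms.

The adjustment isn't known to outperform the plain test and can remove true cue effects, so I'll report both lists.

Reading this, my benchmate asks, "What makes the two groups, and does your plan hang on the answer?"

Most likely the group with lower markers is behind in its molt cycle, but that is an inference. An unevenly shared group distorts the comparison whatever produces it, so the check stands. Interpreting the adjustment does depend on the cause, because any delay brought on by the cue would be subtracted too. I'll build the network from each list and nominate the shared hubs first.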